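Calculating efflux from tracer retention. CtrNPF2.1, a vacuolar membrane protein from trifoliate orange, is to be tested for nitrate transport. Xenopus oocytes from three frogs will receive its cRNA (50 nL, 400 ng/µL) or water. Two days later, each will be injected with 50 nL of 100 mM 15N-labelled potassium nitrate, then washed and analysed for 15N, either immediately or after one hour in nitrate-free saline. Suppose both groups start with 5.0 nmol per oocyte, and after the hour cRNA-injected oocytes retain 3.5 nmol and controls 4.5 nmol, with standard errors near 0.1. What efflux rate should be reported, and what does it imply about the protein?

We can check the loading first: 50 nL of 100 mM nitrate is 5.0 nmol, matching the starting measurement. The cRNA group loses 1.5 nmol and the controls lose 0.5.

Might a vacuolar protein remain on internal membranes? It could, but that would hide activity, and moving nitrate between internal compartments would not itself remove 15N from the oocyte. The extra loss suggests that enough protein reaches the surface.

Could our handling create the loss? The needle wounds the membrane, the potassium nitrate adds roughly 10 to 20 mOsm, and washing removes escaped tracer. Both groups experience all of this, and their equal starting contents argue against unequal immediate leakage. Expressing a foreign protein could itself increase leak or stimulate native anion channels, but it would have to triple the loss. For a member of a nitrate transporter family, direct transport is the simpler explanation, and an unrelated membrane protein would provide a check.

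We therefore report a CtrNPF2.1-dependent efflux of 1.0 nmol per oocyte per hour, or about 17 pmol per minute. Its standard error is roughly 0.14 nmol per hour, or 0.2 if we include independently measured starting values. This is a one-hour average at this load, rather than a maximal rate. It supports CtrNPF2.1 mediating nitrate export from the cytosol. At the plant's vacuolar membrane, that direction would correspond to loading the vacuole, although net movement there will depend on the local gradients.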